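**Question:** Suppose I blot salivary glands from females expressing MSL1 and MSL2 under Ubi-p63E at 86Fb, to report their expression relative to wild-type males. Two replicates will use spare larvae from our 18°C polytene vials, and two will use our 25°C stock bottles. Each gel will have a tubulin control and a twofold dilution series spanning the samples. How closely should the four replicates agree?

**Best answer:** Saturated bands would be most people's first concern, but your dilution series will show whether you're in range. Look instead at the fact that your replicates have two different histories. If upbringing affects the quantity measured, pooling turns a systematic difference into apparent noise, and the mean describes neither group.

Your groups are the cool vials and the warm bottles. If the vials run higher, the average will understate the dose behind your spreads and overstate it in your stock.

Expect them to run higher. In this genotype both proteins are more abundant at 18°C than at 25°C, even though cooling usually lowers GAL4/UAS expression. The margin isn't established, and neither is the cause. Collect several independent rearings at each temperature, probe for both proteins, and normalize to tubulin. Report two values relative to wild-type males, quoting the 18°C value beside the spreads and the 25°C value beside experiments done in the warm.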